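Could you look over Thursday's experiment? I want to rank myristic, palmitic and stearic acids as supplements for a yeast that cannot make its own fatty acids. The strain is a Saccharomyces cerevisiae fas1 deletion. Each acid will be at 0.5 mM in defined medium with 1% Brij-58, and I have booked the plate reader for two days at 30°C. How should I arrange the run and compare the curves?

Your medium is suitable, so use it as planned. Brij-58 causes false negatives with lipid-starved Malassezia furfur and M. pachydermatis, which should receive their fatty acids in Tergitol NP-40. You have a Saccharomyces synthase mutant, for which Brij-58 is an established carrier.

Grow a supplemented preculture, wash the cells quickly, and inoculate all wells at the same low density straight away. Do not add a starvation period, since these mutants can lose nearly all their viability within a working day without fatty acid.

Warm the stocks until dissolved before dispensing them. Set up each acid with three independent precultures, and include inoculated Brij-only wells to reveal any growth on leftover lipid. Give every supplement its own cell-free blank.

Shake at 30°C and record OD600 hourly. Subtract the blanks, then compare final densities and the slopes of ln(OD600) against time during exponential growth. Look at the palmitic and stearic wells under a microscope, because aggregates can add turbidity. If myristic acid comes first, that fits the known preference of these mutants.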